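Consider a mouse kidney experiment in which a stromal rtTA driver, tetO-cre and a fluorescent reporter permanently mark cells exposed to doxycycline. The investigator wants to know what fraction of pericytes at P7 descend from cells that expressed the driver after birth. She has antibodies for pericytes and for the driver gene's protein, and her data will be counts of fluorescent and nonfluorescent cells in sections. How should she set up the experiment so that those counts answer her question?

Let f be the true fraction of pericytes from this lineage, and let e be the fraction of those that carry the label. With negligible background, the observed fraction is e × f. If half escape labeling, the apparent contribution halves, however many sections are counted.

The design must therefore bring e close to one, which requires enough doxycycline inside the pup. Drug given to the mother, by food or needle, must pass through milk, and that step probably limits delivery. Injecting the pup bypasses it.

Accordingly, give each newborn 100 mg/kg intraperitoneally at P0, then switch the dam from ordinary food to 625 mg/kg doxycycline chow until P7. Volume in microliters equals dose (mg/kg) × weight (g) ÷ concentration (mg/mL), so a 1.6 g pup needs 16 µL at 10 mg/mL.

Approximate e by the labeled fraction of driver-positive cells, and check background in undosed mice of matching genotype. The milk explanation is unproven and the regimen comes from lung, so pilot it against chow alone, which may be enough for kidney.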